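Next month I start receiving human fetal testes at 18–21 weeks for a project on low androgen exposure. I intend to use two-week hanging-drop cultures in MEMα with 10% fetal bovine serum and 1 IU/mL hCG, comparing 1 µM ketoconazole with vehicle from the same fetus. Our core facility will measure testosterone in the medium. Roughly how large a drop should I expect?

Expect about a third if you culture without hCG. With the medium you describe, you might see no clear drop at all, although there is little evidence on that point. Outcomes aren't consistent between labs, so get your own estimate for both conditions.

Use your first three or more specimens to run vehicle and ketoconazole side by side, with and without hCG, allowing several fragments per condition. Change the drops every two days, and send the facility first-week and second-week samples separately so that any decline in controls shows up. Within each specimen and medium, divide treated testosterone by vehicle testosterone. A ratio near two-thirds corresponds to the expected drop.

If both ratios sit near one, try adjusting the drug concentration while monitoring toxicity. If unstimulated controls run down, try fewer days or the minimum hCG that supports them, and recheck the ratio. Keep hCG if its ratio is similar or lower. If it is higher and controls hold up unaided, take hCG out of your recipe.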